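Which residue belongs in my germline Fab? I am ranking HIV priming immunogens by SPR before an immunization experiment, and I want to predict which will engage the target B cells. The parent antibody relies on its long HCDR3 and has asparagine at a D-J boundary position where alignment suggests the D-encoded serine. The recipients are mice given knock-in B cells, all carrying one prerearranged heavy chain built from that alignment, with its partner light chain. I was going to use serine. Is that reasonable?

The detail that matters is that your target cells all carry one prerearranged heavy chain. Their junction is already fixed, so yes, use serine.

A boundary residue becomes a problem when a germline Fab has to represent precursors in people. Each person generates new junctions, and the most common residue may be neither the mature one nor the one encoded by D. For that purpose, you would search unexposed human repertoires for the same D-J junction with a wildcard at that site and adopt the most frequent residue.

Your transferred cells have no such variety to represent. Substituting a residue that is popular in humans could only make the Fab differ from the receptor you are trying to engage.

Check your order against the sequence of the knock-in allele, pair it with the same light chain, and run the SPR as planned. Report the ranking as applying to that receptor, since it will not by itself tell you how well the immunogens engage diverse human precursors.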